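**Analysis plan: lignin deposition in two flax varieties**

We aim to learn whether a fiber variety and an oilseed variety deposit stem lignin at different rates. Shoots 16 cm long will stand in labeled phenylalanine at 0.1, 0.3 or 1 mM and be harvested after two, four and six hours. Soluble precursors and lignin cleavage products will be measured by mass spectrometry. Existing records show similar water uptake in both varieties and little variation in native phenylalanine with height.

We will first map labeled and unlabeled phenylalanine in rinsed, consecutive 2 cm segments for each variety and dose. In Arabidopsis, free label falls roughly 20–30-fold above the lowest segment despite even native pools, probably because the lignifying base consumes it. Flax may differ, so this pilot will govern sampling.

If the decline is present, each replicate will pool about ten basal segments. Grinding entire stems would blend well-labeled tissue with tissue that barely received tracer. Standards for higher segments will initially center on one-twentieth of the basal concentration.

Uptake rate × time × feed concentration will serve only as a ceiling. We will not derive free pools by subtracting assumed consumption, because feeding appears to increase consumption and much label may go untraced.

Flux will equal the slope of released labeled monomers against time, multiplied by each variety's ratio of total lignin to released monomers. We will report pool sizes and enrichment, labeled/(labeled + unlabeled), at every harvest. Rates that change with dose will not be described as native.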